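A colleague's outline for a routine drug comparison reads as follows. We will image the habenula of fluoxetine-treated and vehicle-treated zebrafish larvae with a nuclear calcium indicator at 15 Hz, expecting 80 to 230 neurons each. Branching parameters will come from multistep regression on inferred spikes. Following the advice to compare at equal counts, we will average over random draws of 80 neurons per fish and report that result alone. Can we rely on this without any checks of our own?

No, the plan needs a check on your own recordings. Estimated m does decline as habenular neurons are left out, so equal counts are a sensible first thing to try when that dependence is present. They are not an established correction. At 80 neurons, both groups could be underestimated, and by different amounts, because the remaining bias can depend on the true m. You might also be discarding most of some animals' cells for no benefit.

Add a curve for each fish. Take repeated random draws of 20, 40, 80, 120 and 180 neurons where available, refit m, and plot the averages together with the full-count estimate.

If the curves have flattened over the range your fish cover, drop the matching and use every neuron. If they continue upward, call the estimates possible lower bounds and keep the comparison at 80, provided that is the largest practical shared count. Then see whether the drug difference also holds at other counts, noting any fish excluded. Revise the outline to report the curves and the all-neuron result beside any matched comparison.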